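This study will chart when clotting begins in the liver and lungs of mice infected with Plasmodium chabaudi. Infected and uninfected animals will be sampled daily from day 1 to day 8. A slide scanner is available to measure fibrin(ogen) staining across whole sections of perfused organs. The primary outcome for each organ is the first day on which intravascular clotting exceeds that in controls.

Onset will be estimated by intravital microscopy, because slides alone could place it too late. In the brains of IL-10 knockouts carrying this parasite, mobile coagula are visible in life on day 3, before perfused sections give a clear answer. Whether liver and lung share that stage is unknown, and the design allows for it.

Animals will receive fluorescent fibrinogen 48 and 24 hours before imaging, without heparin. From day 1, surface vessels of each stabilised organ will be recorded under anaesthesia for 30 minutes. A blinded reader will count passing aggregates per vessel per minute and, separately, stationary aggregates per field. Counts will be averaged within each mouse and compared with same-day controls for that organ.

Scanned sections will quantify established thrombi, including those below the imaging depth. A negative slide will not be taken to show that clotting has yet to start.

Where recordings show an excess before the slides do, we will report the earlier day as the onset in that organ's surface vessels.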